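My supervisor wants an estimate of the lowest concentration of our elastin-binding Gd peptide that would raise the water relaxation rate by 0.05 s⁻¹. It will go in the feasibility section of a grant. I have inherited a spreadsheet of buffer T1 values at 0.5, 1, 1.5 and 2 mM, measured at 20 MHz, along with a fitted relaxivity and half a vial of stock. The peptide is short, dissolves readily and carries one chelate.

Dividing 0.05 by that slope would apply a millimolar measurement to a micromolar question. Even a readily soluble peptide may self-associate, tumble more slowly and gain relaxivity at high concentration. If dilution halves r1, I need twice as much probe as the spreadsheet implies. Few probes have been examined this way, so I must measure ours instead of assuming a correction.

I will assay the stock for Gd and prepare eight levels between 0.02 and 2.5 mM. The blank and weakest samples need repeats, because I am subtracting similar rates. At each level I will take r1 = (1/T1 − 1/T1 of buffer)/c, in seconds and mM, then plot it with error bars against log c.

If the values agree, the inherited slope stands. If they climb, I will divide 0.05 by the dilute plateau to get the threshold in mM. Without a plateau, I will use the lowest reliable r1 and write that we probably need at least that much probe. The grant must call this a buffer estimate, since binding, field and temperature can change it.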